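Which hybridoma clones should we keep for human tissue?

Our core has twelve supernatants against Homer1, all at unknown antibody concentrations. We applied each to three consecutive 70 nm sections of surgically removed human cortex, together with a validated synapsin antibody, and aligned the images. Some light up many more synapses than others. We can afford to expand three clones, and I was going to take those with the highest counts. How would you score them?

Rank them mainly by synaptic fraction, which is detected synapses divided by all Homer1 puncta. Counts depend heavily on concentration, so a good clone in a weak supernatant could lose your contest. With the detection below, diluting a good antibody a hundredfold can cut its count severalfold while barely moving its fraction, because synaptic and nonsynaptic puncta are lost together.

Transform each channel using its own image statistics: p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution. Multiply these probabilities across 0.2 × 0.2 µm patches and demand signal in two successive sections. Combine Homer1 with synapsin within 0.6 µm, try a cutoff of 0.9, check it visually, and apply one cutoff to every clone.

Keep the three best fractions, settling ties by synapses per volume. Then titrate each winner to a dilution that preserves that density.

Support for a stable fraction is limited to validated antibodies in mouse cortex. Very concentrated supernatants can also score poorly, so dilute and retest heavily stained ones before discarding them. A high fraction cannot exclude cross-reactivity.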